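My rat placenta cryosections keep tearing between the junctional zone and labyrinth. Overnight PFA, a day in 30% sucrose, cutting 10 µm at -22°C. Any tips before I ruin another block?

My best bet is incomplete cryoprotection, made worse by cutting too cold. The spongy labyrinth and denser junctional zone cut differently, so the boundary gives first.

Try your existing block at -16 to -18°C, allowing 30 minutes to equilibrate. Use a fresh blade, cut slowly at 12 to 14 µm, and rotate the block so the boundary runs perpendicular to the blade edge. If that solves it, your processing is fine. If the tear persists, look at the block face: cracks suggest freezing damage, while holes in the sections suggest ice crystals.

For the next batch, halve each placenta through the cord insertion and fix for about 24 hours in 4% PFA at 4°C. Use 15% sucrose overnight, then 30% until it sinks, often two days. Follow with a few hours in equal parts OCT and 30% sucrose, then 30 minutes in OCT. Blot off excess liquid, embed cut face down, and freeze in isopentane on dry ice. Handle it by the membranes, since forceps can start the split.

If sections only separate during staining, use charged slides and dry them for an hour first. For a precious block that still tears, tape transfer is the best rescue.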